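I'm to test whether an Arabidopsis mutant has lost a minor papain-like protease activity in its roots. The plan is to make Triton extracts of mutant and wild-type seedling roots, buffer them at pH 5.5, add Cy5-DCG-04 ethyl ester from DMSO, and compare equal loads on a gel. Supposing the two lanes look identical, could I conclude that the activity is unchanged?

I'd be trusting a negative result from a reagent made for intact cells, used after I've destroyed them. Where a compound needs cellular processing to reach its selective form, an extract may leave much of it unconverted, and irrelevant signal can then conceal a real difference.

In malaria parasite extracts, this ester can label mostly nonspecific bands. The free acid does better, probably because its carboxylate helps locate it in the active site. That evidence is qualitative, and for roots it gives me only a suspicion. Still, bystander proteins would mostly be the same in both genotypes, and one lying over my faint protease could make the lanes match even if the activity were gone. I might wrongly dismiss a good mutant.

Before interpreting anything, I'll hydrolyse some probe to the acid, using one hour in 10 mM NaOH and 10% DMSO just before labelling at 1 µM. Wild-type extract will get each form, with and without 30 minutes in 10 µM E-64. The acid should preserve the E-64-sensitive bands and thin out the others, though this protease could prefer the ester. If real bands vanish, I'll check the treated probe by mass spectrometry for the expected 28 Da loss. I'll then compare genotypes with the cleaner form, and call the activity unchanged only if its competed band is visible and equally strong in both.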